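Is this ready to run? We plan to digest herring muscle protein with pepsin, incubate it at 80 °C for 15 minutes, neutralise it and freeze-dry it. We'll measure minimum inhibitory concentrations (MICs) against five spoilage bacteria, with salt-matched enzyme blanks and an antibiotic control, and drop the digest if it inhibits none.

Salt from neutralisation is the obvious concern, but your blanks cover it.

I'm more concerned about trusting negatives from temperature-treated material, since fragile activities can vanish while the substance remains. Frozen spores of a worm parasite, probably weakened by storage, can fail to infect marginal hosts, which then appear resistant. Your hot incubation could similarly make susceptible bacteria look unaffected, and the antibiotic control wouldn't warn you.

That is unproven for herring. However, a lactoferrin digest can be about twentyfold less potent after heat-stopping than after pH-stopping, even though its peptide lactoferricin is heat-stable.

Add an unheated arm first. Stop half of each digest by gradually adding 1 M NaOH until it remains at pH 8.0, and give both halves the same final pH and salt. Heated MICs at least four times higher in independent digests would suggest real loss. Reject the candidate only if the unheated material also fails.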